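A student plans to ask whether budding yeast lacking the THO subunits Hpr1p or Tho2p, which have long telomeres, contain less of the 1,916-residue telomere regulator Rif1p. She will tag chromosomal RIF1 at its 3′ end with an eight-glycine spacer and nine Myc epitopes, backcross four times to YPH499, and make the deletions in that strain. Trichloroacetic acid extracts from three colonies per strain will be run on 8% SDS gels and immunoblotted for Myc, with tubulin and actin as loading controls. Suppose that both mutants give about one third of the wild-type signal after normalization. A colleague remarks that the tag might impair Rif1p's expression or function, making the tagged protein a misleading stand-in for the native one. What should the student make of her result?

Let's draw the three strains, each carrying the same tagged allele in the same background. If the tag lowers expression or weakens function, it does so in all three, and that cancels in the ratio. To create a threefold difference, it must act much more strongly when THO is missing.

Could it? THO mutants struggle to express long or repetitive genes, and nine Myc epitopes are repetitive. But we are adding roughly 400 bases to a coding sequence of about 5,750, so native RIF1 is already the kind of long gene that should suffer. Recombination could delete epitopes, but similar losses across colonies of both mutants are unlikely. The flexible spacer also makes serious functional damage less likely.

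We might also worry that such a large protein transfers less efficiently than actin or tubulin, but that penalty should be similar across lanes.

So she should conclude that both mutants contain roughly one third as much Rif1p as wild type. Comparing telomere lengths in tagged and untagged strains would answer her colleague about function. Less Rif1p fits the long telomeres, since it restrains elongation, although showing causation would require restoring its level and seeing them shorten.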